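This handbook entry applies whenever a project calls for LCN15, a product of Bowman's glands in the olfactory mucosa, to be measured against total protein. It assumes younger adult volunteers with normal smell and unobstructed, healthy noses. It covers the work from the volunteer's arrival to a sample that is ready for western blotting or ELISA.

1. Choose head-down lavage, because its protein is about ten times richer in LCN15 than that from an olfactory cleft sponge. The sponge's visible placement and higher protein concentration do not measure olfactory content.
2. Settle the volunteer face down on bent knees, forehead to the floor, and give 1 mL of 37 °C saline into one nostril. Wait 1 minute and collect as they get up. The advantage is known for this procedure, so follow it closely.
3. Freeze the tube in liquid nitrogen and transfer it to −80 °C to preserve the protein.
4. Use 1.82 µg of protein per lane, or 2.5 µg/mL for ELISA, and report LCN15 over total protein, since the dilution by saline is unknown.
5. Do not log a faint band as a failed collection, because some healthy people give little signal.
6. For other populations or gland products, where the better method has yet to be established, compare both in three or four people. For the volunteers covered here, proceed directly with lavage.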